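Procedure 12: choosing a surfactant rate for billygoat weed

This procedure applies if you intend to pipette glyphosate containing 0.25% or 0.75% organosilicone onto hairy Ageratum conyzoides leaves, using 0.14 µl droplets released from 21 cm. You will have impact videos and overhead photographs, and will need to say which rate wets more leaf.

1. Inspect about 20 filmed droplets per rate for air bubbles. They enlarge droplets, and bursting may exaggerate footprints.
2. If you find any, first try excluding those droplets or dispensing differently. Weigh a batch, because the comparison needs equal liquid volumes.
3. Avoid ranking by spread diameter divided by pre-impact diameter. For these mixtures on this leaf, that ratio falls at 0.75% while wetted area rises by roughly a tenth to a third.
4. Choose the rate with the larger settled area at matched volume, height and time, since coverage is the goal.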